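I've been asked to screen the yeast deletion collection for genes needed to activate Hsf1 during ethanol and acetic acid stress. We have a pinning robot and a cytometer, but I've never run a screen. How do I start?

Start by getting a reporter working for each stress in wild type, then cross it into the collection and screen by cytometry. Allow three to four months.

1. Integrate an HSE-driven GFP and a constitutive red protein at one locus in a synthetic genetic array (SGA) query strain such as Y7092. Use synthetic HSEs and a marker other than the collection's kanMX. Also build versions with BTN2 or HSP26 tagged with GFP at their own loci, because reporters that all respond to heat can miss different stresses. A synthetic HSE can detect peroxide but miss glucose starvation, and these fusions can do the reverse. Evidence for this is mixed and it may not apply to your stresses, so pilot all three.
2. Pilot 4 to 10% ethanol and 25 to 100 mM acetic acid for one to four hours, with 39°C as a positive control. Hold the acid medium at pH 4.5, since uptake depends on pH. Aim for at least threefold induction with about 90% survival. Both stresses inhibit translation and acidification dims GFP, so try an hour of recovery before reading, and check induction by qPCR of GFP alongside SSA4 or BTN2. Choose the best reporter for each stress and confirm that mutating its HSEs removes the response, since native promoters also respond to Msn2/4.
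3. Run one plate of alternating stressed and unstressed wild type on three days. Scale up once Z′ is around 0.5.
4. Use the robot for SGA mating, sporulation and haploid selection, which takes about a month. If the stresses need different reporters, cross both in parallel.
5. Grow the roughly 50 plates to log phase, then split each into untreated, ethanol and acid plates, all with wild-type wells. Stop with 100 µg/mL cycloheximide in neutral buffer so induction doesn't drift during reading, and collect about 5,000 cells per well.
6. Gate on live single cells and score median green over red against each plate's median. Examine basal and induced levels separately, because chaperone mutants that start high can look uninducible by fold change.
7. Retest strains about three robust standard deviations low in triplicate, using the reporter chosen for that stress. Include heat to check stress specificity and an unrelated inducible reporter to exclude general expression defects. Remake or complement the best deletions, since collection strains often carry secondary mutations.

If your cytometer lacks a plate loader, pool the reporter library, sort dim cells at a facility and sequence their barcodes. Either way, essential genes, including HSF1, need a separate conditional collection.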